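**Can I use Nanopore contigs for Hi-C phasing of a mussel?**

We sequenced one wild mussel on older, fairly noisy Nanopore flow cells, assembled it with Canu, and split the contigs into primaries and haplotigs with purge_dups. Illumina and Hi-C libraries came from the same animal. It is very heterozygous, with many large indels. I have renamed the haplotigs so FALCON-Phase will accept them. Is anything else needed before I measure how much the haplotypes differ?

**Best answer:** Change the script that turns alignments into haplotig placements so that each placed haplotig runs from zero to its full length. Go on using the alignment to find its position on the primary.

The default passes only the aligned portion to mincing, whichever sequencer produced the contigs. Ends made of haplotype-specific sequence fall away, and chaining matches will not bring them back. In a structurally diverse genome, that can remove tens of megabases and make the haplotypes seem too alike.

To check, total the minced sequence against your input, setting unplaced haplotigs aside. Also run Merqury with your Illumina reads before phasing and on both phases together afterwards. Missing k-mers at half the homozygous depth should hardly increase.

Measure differences by aligning the unzip-style haplotigs to the phased primary, because pseudohaplotypes fill uncovered regions with copied primary sequence. Confirm absences using depth and reads across the breakpoints.

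This fix has had little testing and does not guarantee correct placement or phase. If your version loses little by default, leave it alone.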